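Skimming the heartworm work, I'd have assumed that larvae moving happily in culture were normal larvae. In fact they're stunted, and it takes far less drug to paralyse them than host-reared ones of equal age, probably because they're frail. What I take from this is that artificial rearing can lower an organism's defences while leaving it looking well.

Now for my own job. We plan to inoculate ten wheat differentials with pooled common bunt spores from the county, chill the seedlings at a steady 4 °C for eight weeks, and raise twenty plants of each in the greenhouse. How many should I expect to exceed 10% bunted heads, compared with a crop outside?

Again the test subjects get an unnatural start, so I should expect them to give in too easily. My seedlings match the larvae, and the spores match the drug. More lines are likely to cross 10% than would outdoors, probably because of that long chill, and I'd be writing off sound genes. I can't predict which or how many.

Nor can I just move the threshold, since genes shift by different amounts. The field cutoff doesn't transfer. I'll use the greenhouse for rough ranking, and sow the same lines with the same spores outside in autumn, in two randomized blocks for two seasons. Only repeated field scores above 10% will count as overcome, and indoor-only failures go down as unconfirmed.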